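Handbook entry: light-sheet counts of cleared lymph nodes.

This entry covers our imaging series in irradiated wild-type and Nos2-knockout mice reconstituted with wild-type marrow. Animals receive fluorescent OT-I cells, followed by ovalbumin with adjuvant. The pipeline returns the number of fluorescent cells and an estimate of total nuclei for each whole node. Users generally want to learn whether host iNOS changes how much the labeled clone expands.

A node's count reflects arrival as well as division. Limited evidence suggests irradiated iNOS knockouts can lose lymphocyte trapping, making enhanced expansion look reduced.

1. Image unimmunized controls for every group, because baselines differ.
2. Include unirradiated mice of both genotypes to expose transplant effects. Their swelling cannot validate the chimeras.
3. Divide immunized by unimmunized geometric mean nuclear counts within each group to measure swelling.
4. Interpret OT-I counts only if the ratios are comparable. A ratio near one while controls swell indicates failed trapping, leaving the stromal effect unresolved.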